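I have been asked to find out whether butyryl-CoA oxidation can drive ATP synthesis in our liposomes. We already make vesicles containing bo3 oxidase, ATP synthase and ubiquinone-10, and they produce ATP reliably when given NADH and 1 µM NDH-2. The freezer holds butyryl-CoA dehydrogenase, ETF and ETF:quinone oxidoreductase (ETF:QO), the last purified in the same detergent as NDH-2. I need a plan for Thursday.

Ordinarily I would pipette ETF:QO onto finished vesicles, but from about 0.5 µM that can impair ATP synthesis while electrons still flow, probably through proton leak. NDH-2 being tolerated tells me nothing about another protein. So I will make a fresh batch, treating liposomes with 0.5% cholate and adding ATP synthase, bo3 oxidase and then ETF:QO. Only after 15 minutes at 4 °C will I desalt to remove the detergent. Before trying butyryl-CoA, I will confirm that NADH-driven ATP output matches that of vesicles made without ETF:QO.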